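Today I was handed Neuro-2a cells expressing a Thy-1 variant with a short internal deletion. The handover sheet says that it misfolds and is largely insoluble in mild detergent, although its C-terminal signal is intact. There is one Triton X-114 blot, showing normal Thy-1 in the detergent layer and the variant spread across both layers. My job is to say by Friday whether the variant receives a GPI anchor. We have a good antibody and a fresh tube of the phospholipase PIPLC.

The insolubility changes how I read that blot. Aggregates may tuck their lipids out of reach, so the aqueous band could be anchored too. If I collect the detergent layer and denature it afterwards, I will already have lost that material. Guanidine has to come first. It also has to leave before digestion, because PIPLC can fail even at 0.5 M. One phase separation will remove it while keeping my protein concentrated.

1. I will make PBS, pH 7.4, with 2% Triton X-114 for lysis and 0.1% for washing.
2. I will lyse a 35-mm well in 400 µL on ice for 30 minutes, clear it at 16,000 × g for 2 minutes at 4°C, and save some for a native partition.
3. Two tubes each get 120 µL lysate and 120 µL of 6 M guanidine hydrochloride. They sit at 3 M for 45 minutes at room temperature.
4. Each then gets 150 µL lysis buffer and 1,000 µL wash, followed by 10 minutes at 37°C and an unchilled 10-minute spin at 21,000 × g.
5. I will remove the aqueous layer meticulously, add 550 µL wash to the remaining 50 µL or so, and chill until clear. That leaves 0.5 M × 50/600, or about 0.04 M.
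6. One tube receives 8 U PIPLC, and both stand for 2.5 hours at room temperature.
7. I will separate again, add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equal proportions.

If denaturation alone moves the variant into detergent, masking is likely. To call it anchored, I need PIPLC to deplete that band. Slightly slower migration would support this, whereas aqueous recovery may be weak because cleaved protein sticks poorly to PVDF.

The enzyme's guanidine tolerance is not well mapped, so I will reprobe for an endogenous anchored protein. If that stays put, I will add a wash and check the enzyme. Friday's answer will be qualitative.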